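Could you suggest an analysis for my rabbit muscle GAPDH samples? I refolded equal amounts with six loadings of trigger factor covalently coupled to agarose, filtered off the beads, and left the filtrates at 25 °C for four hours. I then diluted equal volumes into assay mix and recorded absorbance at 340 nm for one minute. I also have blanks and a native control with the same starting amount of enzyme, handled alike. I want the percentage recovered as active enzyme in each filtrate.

Most people would begin by comparing initial rates with the native control, and that is the right choice here.

Early slopes undercount refolding when a reversibly binding chaperone enters the cuvette along with nearly folded subunits and delays their assembly. Your trigger factor stayed on the filter, and the released subunits then had four hours to assemble. There is no chaperone in the assay to recapture them, so your one-minute recordings should serve.

Fit a line to the initial linear part of each trace, leaving out any mixing disturbance. Calculate recovery (%) = 100 × (initial sample slope − blank slope)/(initial native slope − blank slope). Correct for any differences in filtrate volume, and plot recovery against bead loading, with replicate scatter if you have it.

As in any enzyme assay, inspect the residuals and make sure that little substrate was consumed over the fitted interval. Label the result as active enzyme recovered in the filtrate, since any protein that remained on the beads is excluded.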